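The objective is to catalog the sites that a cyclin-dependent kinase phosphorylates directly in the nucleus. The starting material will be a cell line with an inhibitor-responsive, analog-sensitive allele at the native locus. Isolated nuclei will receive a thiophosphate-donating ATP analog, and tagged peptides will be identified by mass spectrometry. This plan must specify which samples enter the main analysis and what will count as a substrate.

Inhibitor response will not qualify the line for mapping. In HCT116 nuclei, an inhibitable CDK12 knock-in labels too sparsely to detect its known substrate, whereas additional analog-sensitive kinase reveals it and provides about four times as many candidates. Whether other systems benefit has to be determined case by case.

Equal inputs of knock-in and wild-type nuclei will therefore be labeled, alkylated and blotted for thiophosphate ester. The blot will count only if a thiophosphorylated control protein is detected. A signal well above wild type will lead to pilot mass spectrometry, and recovery of known substrates will qualify the unmodified line.

A marginal signal, or absence of known substrates with detectable peptides, will trigger expression of additional tagged analog-sensitive kinase in the knock-in. Raised abundance and cyclin binding will then be verified.

Candidates must recur in two biological replicates and be absent from wild-type analog controls and ordinary-ATP controls. To address possible off-target labeling, they will be compared with inhibitor phosphoproteomics at native expression, covering any compensating paralog. Unchanged sites will be reported as unresolved, and leading responders will advance to purified kinase assays.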